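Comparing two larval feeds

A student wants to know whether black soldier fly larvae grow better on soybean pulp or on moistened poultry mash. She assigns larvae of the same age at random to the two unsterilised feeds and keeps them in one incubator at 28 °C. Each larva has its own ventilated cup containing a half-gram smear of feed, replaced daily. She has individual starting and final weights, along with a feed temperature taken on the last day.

Moist feeds held in bulk can heat on different schedules, differing by over 20 °C yet matching at harvest. Such cultures need daily core readings before growth is credited to nutrition. Here, however, each cup holds half a gram, which sheds heat too readily to become appreciably warmer than the incubator.

The usual analysis therefore applies. Calculate each larva's growth in percent per day as 100 × ln(final weight / starting weight) / days. Compare feeds with Welch's t-test, and report the difference, its confidence interval and survival.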